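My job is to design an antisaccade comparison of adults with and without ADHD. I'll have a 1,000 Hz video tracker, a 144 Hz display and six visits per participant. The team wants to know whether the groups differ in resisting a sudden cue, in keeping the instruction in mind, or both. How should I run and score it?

Two different failures will produce the same visible mistake. Counting mistakes can't distinguish their sources, and if one source acts only briefly, the count also depends on how often people respond during it.

For me, both capture and a lapsed rule end in a look at the cue. A group that merely answers earlier, or drifts off more, could be labelled poor at inhibition. Could I call all the slower errors lapses? No, because reflex-like errors in non-urgent tasks often take 160–250 ms. I need to see where accuracy stops improving with time.

So I'll have fixation offset release the response, with a 450 ms deadline and a 100 ms cue arriving after an unpredictable 0–350 ms. Six visits of 600 trials should give enough to plot each person's accuracy against cue-to-saccade time. Quick guesses stay in, to anchor chance. Capture may show as a dip around 100 ms, but the record across labs is uneven, so I'll check in a pilot that samples 70–170 ms densely. Recovery to 75% correct will be my main comparison, with the dip scored separately. I'll calculate lapses only beyond the point where each group's curve goes flat, extending the deadline if necessary.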